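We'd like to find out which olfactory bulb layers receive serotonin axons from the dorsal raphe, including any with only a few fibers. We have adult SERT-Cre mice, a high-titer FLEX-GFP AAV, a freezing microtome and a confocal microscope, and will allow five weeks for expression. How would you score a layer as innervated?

Start with where your selectivity comes from: many cells receive a gene, and most are expected to keep it shut. Such control is rarely absolute, and a trickle matters when very little counts as a positive. Yeast carrying a growth-inhibiting enzyme can grow poorly even on the sugar that represses its gene, probably from trace expression.

For you, the trickle is GFP in non-serotonergic neurons, and a handful of their axons could add a layer to your map. FLEX does leak. Its rate is poorly measured, but lox-stop-lox vectors give about 1–10% non-serotonergic fibers among labeled ascending axons.

Score on the identity of the axons, then, even if the raphe looks clean. Triple-stain bulb sections for GFP, SERT and serotonin, and image each layer with a 63×/1.4 objective and a one Airy unit pinhole. Use nearby GFP-negative serotonin axons to verify staining at that depth. Call a layer innervated only when its tortuous, varicose GFP fibers carry SERT or serotonin through several successive planes.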